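A microscopist comparing daily images of young mouse cortex would naturally take a vanished fluorescent spot for a lost synaptic terminal. But these spots can move within minutes. Each relocation is scored as one loss and one gain, so ordinary movement inflates the apparent turnover.

A geneticist seeking new insertions of the Alu repeat has similar trouble. Among huge numbers of normal DNA fragments, a few have unusual lengths and imply insertions that don't exist. Both workers treat every mismatch as an event, although uneventful material regularly produces mismatches.

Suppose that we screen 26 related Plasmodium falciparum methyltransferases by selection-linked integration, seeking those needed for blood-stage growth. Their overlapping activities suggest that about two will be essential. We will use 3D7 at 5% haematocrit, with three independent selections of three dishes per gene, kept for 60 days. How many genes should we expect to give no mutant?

A missing mutant, like a missing spot, has a mundane explanation as well as an interesting one. Our 24 dispensable genes correspond to the normal fragments, and about one in six can be expected to fail technically. That rate comes from one family and may be well off for ours. It predicts about six refractory genes, only two of them essential, so taking failure at face value would triple the count.

Alu artefacts can be masked by position, but we have no equivalent map of troublesome loci. Extra dishes also inherit any fault in the construct. Failures therefore need independent genetic evidence.

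1. Record each as "Undetermined (no integrants recovered)".
2. Look for verified knockouts, keeping genome-wide predictions separate.
3. For unresolved genes, excise the catalytic region with DiCre, confirming excision by PCR and protein loss where detectable.
4. Compare growth with mock-treated controls for about four cycles.
5. Count a gene as essential only if verified inactivation stops proliferation.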